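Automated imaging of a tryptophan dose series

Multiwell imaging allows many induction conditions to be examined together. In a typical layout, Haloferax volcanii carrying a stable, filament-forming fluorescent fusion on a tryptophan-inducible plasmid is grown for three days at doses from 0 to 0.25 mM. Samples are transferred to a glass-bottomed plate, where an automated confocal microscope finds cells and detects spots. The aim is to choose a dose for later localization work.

The usual analysis plots the percentage of spot-positive cells against dose, but this curve can be flat across large differences in protein amount. Stationary cells express some fusion without inducer, enough to give several small spots. Cells induced throughout growth tend to contain one large focus about an order of magnitude brighter. The software calls both positive. Choosing the brightest well is also unsafe, since its foci are probably aggregates.

Base the choice on intensity and reversibility instead. First, prepare the inoculum without tryptophan, using a strain with chromosomal or plasmid-borne trpA. An auxotroph's supplement would induce every well. Dilute into fresh medium, add the dose series at that moment, and include uninduced and plasmid-free wells. The uninduced wells provide a low baseline after 12 to 18 hours of growth.

Next, switch off automatic exposure and per-well normalization. Select one setting that covers a tenfold or greater range without saturation. In image montages, supplement the common scale with a labelled view of the dim wells, starting its upper limit at one tenth of the induced maximum above background and refining it from the data.

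Have the software export spot count, area and intensity along with the positive fraction, and assign rings to their own class. For each cell, subtract background from mean pixel value, then plot these values logarithmically beside the plasmid-free control.

Finally, sample at 0, 6, 12 and 18 hours, including regrown samples of the original three-day wells. Spots caused by leak should disappear within about 12 hours, whereas many bright single foci can outlast the series. Choose the lowest dose that gives usable signal without such foci, shortening induction if necessary.

These sizes and times are thinly established and may differ between proteins, so verify them on the first plate. Persistence suggests aggregation but does not prove it.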